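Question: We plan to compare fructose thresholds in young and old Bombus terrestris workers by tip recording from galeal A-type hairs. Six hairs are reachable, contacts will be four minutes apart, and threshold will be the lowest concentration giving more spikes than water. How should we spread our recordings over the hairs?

Best answer: Adaptation is the usual fear, but four-minute rests should cover it. Look instead at your only baseline, which is itself a stimulus. Whatever response a baseline produces gets deducted from the effect you want. Fungal geneticists meet this when a strain with a switchable gene is defective before the switch is thrown, making the gene seem less important.

Here, hairs 4–6, counted from the tip, fire more to water than hairs 1–3. Nonstimulating sugars suppress that firing above about 10 mM. If fructose does too, lost water spikes offset gained sugar spikes, and either age group could look less sensitive than it is.

So record hairs 1–3 in every bee. You can't rescue the others by sorting, which doesn't separate water spikes from the main sugar neuron's, or by subtraction or an additive position term, which assume a constant background. Count from 0.1 to 1.1 seconds after contact, and compare each concentration with water, correcting for multiple tests.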